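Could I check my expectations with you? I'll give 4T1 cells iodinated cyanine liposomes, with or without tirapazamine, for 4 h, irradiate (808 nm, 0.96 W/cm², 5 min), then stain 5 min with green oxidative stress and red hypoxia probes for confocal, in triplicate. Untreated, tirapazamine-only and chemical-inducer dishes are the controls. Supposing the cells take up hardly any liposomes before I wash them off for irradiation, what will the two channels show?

Both channels should be dim, close to the untreated dishes, with or without tirapazamine in the liposomes. Only the chemical inducers should give strong green or red signals.

Once you wash, there's hardly any cyanine left to absorb the light. That means very little singlet oxygen to turn on the green probe, and too little oxygen consumption to turn on the red one. The encapsulated tirapazamine leaves with the wash too, and any trace remaining needs low oxygen to do much. I'd expect the tirapazamine-only dishes to be near baseline as well.

Could the laser alone light things up? It delivers about 290 J/cm², which sounds substantial, but cells and water absorb very weakly at 808 nm. A few millimeters of medium takes up less than roughly 1%, so I'd estimate a degree or two of warming. That shouldn't cause appreciable oxidative stress, and it won't strip the oxygen from an aerated monolayer. So I'd expect healthy-looking cells with background fluorescence in both liposome groups.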